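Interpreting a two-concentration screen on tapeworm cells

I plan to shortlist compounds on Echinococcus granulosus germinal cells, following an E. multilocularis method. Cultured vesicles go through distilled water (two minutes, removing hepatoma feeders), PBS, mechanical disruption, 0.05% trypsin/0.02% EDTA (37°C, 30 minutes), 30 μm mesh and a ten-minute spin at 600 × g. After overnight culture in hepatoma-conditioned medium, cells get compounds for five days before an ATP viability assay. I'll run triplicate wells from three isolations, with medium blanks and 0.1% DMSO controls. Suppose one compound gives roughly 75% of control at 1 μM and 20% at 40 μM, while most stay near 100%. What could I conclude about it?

Let's start with what makes the light: luciferase responds to ATP from any living cell in the well. Could we have killed the parasite cells before adding drug? The water reaches intact vesicles for only two minutes, and the laminated layer shelters the germinal cells while exposed feeders burst. The trypsin treatment is mild, and ATP from cells killed during preparation would be largely degraded six days later. If the cultures were dead, our DMSO wells would sit near the medium blanks and percentages would scatter wildly. We wouldn't get most compounds near 100% and one giving a graded fall.

Could surviving hepatoma cells supply the signal instead? They would have to contribute most of the ATP to explain an 80% drop. After osmotic lysis and washing, that is unlikely, provided the conditioned medium is filtered as usual.

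Could the compound simply inhibit luciferase? That would mimic this pattern, and it does happen at tens of micromolar, but only for a small minority of compounds. We can check it during hit confirmation by adding the compound to an ATP standard.

So, with controls well above blanks, we can shortlist this as a concentration-dependent hit against cultured germinal cells, lowering the ATP signal by about 25% at 1 μM and 80% at 40 μM. The half-maximal concentration probably lies between the two, though two points cannot fix it, and ATP alone cannot separate killing from arrested growth or metabolism. Next we would run a full dilution series, a mammalian cell counterscreen and a test on intact vesicles.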